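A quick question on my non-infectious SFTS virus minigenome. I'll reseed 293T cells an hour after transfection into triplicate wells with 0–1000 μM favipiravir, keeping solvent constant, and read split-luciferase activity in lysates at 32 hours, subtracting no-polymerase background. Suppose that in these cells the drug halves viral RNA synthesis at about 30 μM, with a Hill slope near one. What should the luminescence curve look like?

Luminescence should track RNA synthesis if the reporter is made after the drug takes effect and detection is linear. With favipiravir added at reseeding, the cells have had only an hour since transfection and contain essentially no viral polymerase. Conversion to the active ribosyl triphosphate takes hours, but so does expression and assembly of the minigenome machinery. Little reporter can therefore accumulate ahead of inhibition, and the stated 30 μM potency already reflects activation in these cells.

Cell loss at high concentrations could also lower the signal and mimic inhibition. To shift the midpoint appreciably, however, toxicity would have to be substantial at roughly 30–100 μM, whereas favipiravir is generally tolerated by cultured cells at many hundreds of micromolar over such a short exposure. Even a hypothetical 30% cell loss at 1000 μM would only move that point from about 3% to 2% of control. A parallel viability reading would document this, but toxicity is unlikely to shape the curve.

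The background-subtracted signal should therefore form a descending sigmoid against log concentration, with a midpoint near 30 μM and a Hill slope near one. The fraction remaining is approximately 1/(1 + C/30), with C in μM, giving roughly 91% of the solvent control at 3 μM, 75% at 10 μM, 50% at 30 μM, 23% at 100 μM, 9% at 300 μM and 3% at 1000 μM. The highest dose should approach the no-polymerase baseline without quite reaching it.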